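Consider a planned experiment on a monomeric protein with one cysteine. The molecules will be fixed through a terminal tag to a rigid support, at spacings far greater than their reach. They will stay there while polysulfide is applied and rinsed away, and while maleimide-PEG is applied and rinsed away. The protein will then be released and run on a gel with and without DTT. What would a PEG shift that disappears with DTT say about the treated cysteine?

Work forward from each possible starting state to the band it would give.

An ordinary thiol reacts with maleimide to make a thioether. DTT does not cleave that bond, so the shift stays.

A persulfide reacts through its outer sulfur, leaving an S-S bond between protein and PEG. DTT cleaves this bond, so the shift is lost.

Reasoning backward from a lost shift requires that no other starting state be a candidate. In free solution, that condition can fail. A polysulfide-treated single-cysteine protein can give a dimer band without label and a reversibly PEGylated monomer with it, leaving a bridge between subunits as a possible precursor. This is why solution samples are compared unlabeled, labeled, and labeled then reduced.

Such a bridge, however, requires two cysteines to meet. Here each molecule has only one, and the support holds it away from its neighbors until labeling is over. No bridge within or between protein molecules can have supplied the adduct.

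The backward inference therefore holds. Read a DTT-reversible shift in the usual way, as evidence that the anchored cysteine was persulfidated.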